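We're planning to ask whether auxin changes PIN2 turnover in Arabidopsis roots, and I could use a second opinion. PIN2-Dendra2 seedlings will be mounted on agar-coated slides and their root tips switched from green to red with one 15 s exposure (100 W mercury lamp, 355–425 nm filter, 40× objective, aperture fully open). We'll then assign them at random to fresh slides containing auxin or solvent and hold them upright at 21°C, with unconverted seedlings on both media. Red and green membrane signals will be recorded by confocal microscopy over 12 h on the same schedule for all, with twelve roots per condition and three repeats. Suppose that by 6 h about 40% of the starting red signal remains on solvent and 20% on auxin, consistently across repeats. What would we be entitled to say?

Each root experiences mounting, a brief intense violet exposure, transfer, and then hours upright on agar. The exposure could cause photodamage, but to invalidate the comparison it would have to leave roots persistently abnormal in their auxin response. That is unlikely after a single 15 s pulse. Conversion precedes randomization, so both groups start with the same stress, and unconverted seedlings provide a direct check: similar growth on solvent and similar inhibition by auxin would dispose of the concern. Returning green signal would also show continued synthesis and delivery.

Over the following hours, cells grow and divide, diluting red protein without destroying it. This contributes to the absolute decline, but auxin generally slows root growth, so it should reduce dilution and is unlikely to explain a halving of the remaining signal. Bleaching should be similar under identical imaging schedules, provided comparable cells are followed.

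The result would support the conclusion that auxin, at this dose, accelerates net loss of pre-existing PIN2-Dendra2 from the plasma membrane. Assuming exponential decay, the apparent half-time falls from roughly 4.5 h to 2.6 h, a rate increase of about 1.8-fold. Because red marks only protein present at conversion, reduced synthesis alone would not readily explain this. The measurement does not distinguish faster endocytosis from reduced recycling or greater vacuolar sorting, so those mechanisms, and degradation itself, need separate evidence. The green channel will show whether replacement keeps pace.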